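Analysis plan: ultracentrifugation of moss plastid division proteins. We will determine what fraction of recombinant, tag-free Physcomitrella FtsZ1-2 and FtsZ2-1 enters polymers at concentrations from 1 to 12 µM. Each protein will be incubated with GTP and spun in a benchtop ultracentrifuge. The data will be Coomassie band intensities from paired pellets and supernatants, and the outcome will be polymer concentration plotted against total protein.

A pellet band arises from anything large enough to sediment, whether filament or aggregate. Both moss proteins aggregate at neutral pH and at higher salt, so a buffer modelled on the stroma or on Arabidopsis FtsZ would give pellets that overstate assembly.

All reactions will therefore use 37.5 mM glycine pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol. We will set the pH with KOH because sodium inhibits activity. Stocks will be kept alkaline from lysis onward and cleared by centrifugation before use.

Paired tubes, with and without 5 mM GTP, will stand for ten minutes at 25 °C before spinning. Pellet fraction is pellet intensity divided by the sum of pellet and supernatant intensities, corrected for loading. Polymer concentration will be estimated as the GTP-dependent increase in that fraction multiplied by total protein concentration. Negative staining will check that filaments require GTP.

Small pellets will not prompt us to add KCl or lower the pH, since both cause precipitation. Solubility evidence is limited, so we will test small aliquots first. Results will describe behaviour at pH 10, which may differ from that in chloroplasts.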